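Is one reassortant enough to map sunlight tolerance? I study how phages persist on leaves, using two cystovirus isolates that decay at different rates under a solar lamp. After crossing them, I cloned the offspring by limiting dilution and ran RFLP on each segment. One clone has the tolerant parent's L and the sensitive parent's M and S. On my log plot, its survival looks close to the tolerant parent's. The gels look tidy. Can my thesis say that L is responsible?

For now, say that the detected genotype implicates L, with mixture and other mutations not yet excluded. Your well could have started from multiple particles, and weak amplification or faint bands can hide another version of M or S. Reassortants can also acquire substitutions that digests never sample. Evidence on how often this happens is thin and may not carry over to phages, so check your own material.

Above all, sequence all three segments from the lysate you irradiated, plus both parent lysates. Open the chromatograms and look for overlapping parental peaks at several sites. Note any new changes too. Then isolate fresh plaques, genotype several and put each under the lamp. Add a reassortant from another cross and the reverse combination, since sister plaques share mutations.

Sanger usually needs a minority of roughly 15–25%, so find your limit for each segment using known blends. Compare it with f = (observed − sensitive)/(tolerant − sensitive), using linear surviving fractions and your clone's lower confidence bound. Unless f is clearly larger, hidden tolerant phage could explain your plot. Claim L once tolerance reliably accompanies it in the verified clones.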